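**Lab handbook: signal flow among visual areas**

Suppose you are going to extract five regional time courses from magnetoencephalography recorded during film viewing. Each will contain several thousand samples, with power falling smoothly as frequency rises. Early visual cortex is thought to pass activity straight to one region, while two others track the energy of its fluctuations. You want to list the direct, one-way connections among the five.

Nonlinear links can corrupt a linear analysis well beyond the channels they join. With two quadratic links leaving one node of a simulated five-node network, partial directed coherence (PDC) declares many absent connections significant. Energy tracking could do the same here.

1. Estimate the network by partial mutual information on mixed embedding (PMIME), which largely recovers that simulated network. Use nearest-neighbour estimation, search 5 samples back (further for longer delays), and list all nonzero scores.
2. Set PDC beside it, thresholded at p < 0.05 with 100 phase-shuffled surrogates. Many extra connections are a warning, though no proof of nonlinearity.
3. Rehearse both analyses on roughly 100 synthetic datasets of matching size and spectra, because laboratories disagree about the effect. Score false and missed connections with two plausibly strong quadratic outputs from one region, then with everything linear.
4. If PDC seldom adds connections in either case, it can serve for linear links. Otherwise, see whether standardising and iterative amplitude-adjusted surrogates make false links rare while sparing true linear ones, and adopt them if so.
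5. Failing that, rely on PMIME. Declare the network unresolved if PMIME also fails the rehearsal or the nonlinear coupling is band-limited, which it handles badly.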